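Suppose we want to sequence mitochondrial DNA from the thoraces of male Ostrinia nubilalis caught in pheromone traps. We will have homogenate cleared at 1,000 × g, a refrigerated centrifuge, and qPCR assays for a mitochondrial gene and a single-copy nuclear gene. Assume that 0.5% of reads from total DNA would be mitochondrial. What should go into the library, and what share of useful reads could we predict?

Reads come from each genome roughly in proportion to its mass in the extract, so a pellet's value depends on its mitochondrial-to-nuclear ratio. It is tempting to collect at 6,000 × g, but in this moth that pellet is rich in nuclear DNA. Its supernatant, spun at 13,000 × g, gives a pellet whose ratio is hundreds of times larger.

To turn a ratio into reads, start with the baseline fraction p, which means p parts mitochondrial DNA to 1 − p parts nuclear. Raising the ratio E-fold gives Ep parts to 1 − p, so the new fraction is Ep/(1 − p + Ep).

Each qPCR cycle ideally doubles the product, making the ratio proportional to 2^ΔCt, where ΔCt = Ct(nuclear) − Ct(mitochondrial). Dividing by the value for homogenate reserved before clearing gives E = 2^(ΔCt of pellet − ΔCt of homogenate).

If the difference were six cycles, E would be 64, predicting 0.32/1.315, or about 24%, with the real share possibly a little lower. We therefore spin at 6,000 × g, respin the supernatant at 13,000 × g, each for 10 minutes at 4 °C, and sequence the last pellet.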